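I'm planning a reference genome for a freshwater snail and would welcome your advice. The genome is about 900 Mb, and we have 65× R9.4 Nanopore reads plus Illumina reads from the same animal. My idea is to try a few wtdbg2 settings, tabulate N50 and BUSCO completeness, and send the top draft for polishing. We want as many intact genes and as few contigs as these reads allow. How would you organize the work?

A winner picked from that table could lack genes and joins that are sitting in a draft you deleted. Totals don't show which genes were recovered or where contigs end. In one aphid with noisy reads, wtdbg2's ordinary and homopolymer-compressed k-mers can give drafts that differ in both respects, and their merge can beat either. That gain isn't established in snails, but your reads are similar enough to justify checking.

1. Assemble with `-x ont -p 0 -k 17 -L 15000` for ordinary seeds and `-x ont -p 19 -k 0 -L 15000` for compressed seeds, generating a consensus for each. Lower `-L` if dropping reads under 15 kb leaves too little coverage. Run Flye too, since it may be best without any merging.

2. Before discarding anything, compare the identifiers of the BUSCO genes each draft recovers. Then align the drafts. Are genes detected only in the weaker one really absent from the stronger, or just unrecognized in unpolished sequence? Do its contigs cross the stronger one's breaks? Spend your attention here, because these answers decide whether there is anything to gain.

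3. If it adds sequence or joins, combine the drafts with quickmerge, making the more complete one the query. Start with `-ml 10000` and `-l` near the other draft's N50.

4. Give the merge and the best single assembly identical treatment, such as three Racon rounds with long reads, three Pilon rounds with Illumina reads, and Purge Haplotigs with cutoffs suited to your coverage. Then compare completeness and contiguity again.

5. Check duplication with BUSCO and Illumina k-mers. Confirm each new join with spanning long reads, since false joins raise N50 too.

Adopt the merge if it is still ahead, duplication is low and the joins are supported. Otherwise, make the best single assembly your reference.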